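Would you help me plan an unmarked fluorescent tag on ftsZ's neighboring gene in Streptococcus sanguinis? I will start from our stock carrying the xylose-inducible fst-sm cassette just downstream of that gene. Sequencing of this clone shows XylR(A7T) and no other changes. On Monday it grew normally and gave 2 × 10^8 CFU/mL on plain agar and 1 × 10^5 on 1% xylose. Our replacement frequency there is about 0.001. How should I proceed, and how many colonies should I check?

You can go straight to the replacement. Extra comparisons are needed when a cassette enters a new species, strain, or locus, or when its allele is uncertain. In those cases, good performance elsewhere can hide complete failure, sometimes because of one repressor residue. Your counts come from the sequenced clone you will transform, with the cassette already at the intended site, so they apply directly.

1. Calculate the selection ratio, R, by dividing the uninduced count by the induced count. Yours is 2,000, which clears the usual target of 1,000, and normal growth gives no sign of leaky toxicity.

2. Estimate the correct fraction as p = f/(f + 1/R), where f is the replacement frequency. This gives 0.001/(0.001 + 0.0005), or about two thirds.

3. Size the screen as ln(0.05)/ln(1 − p). Rounded up, three colonies give a 95% chance of at least one hit. Picking eight leaves a margin if the transformation is less efficient than usual.

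4. Grow the stock without xylose and make it competent by your usual procedure. Give one portion the tagging fragment with its homologous flanks, and give an equal portion no DNA.

5. Allow your normal recovery period, then plate matching dilutions of both on the same 1% xylose medium you used on Monday. Expect roughly three times as many colonies with DNA. Some growth on the control is normal at this ratio.

6. Restreak your picks, and patch them with and without the antibiotic for the cassette's marker. Keep those that have lost resistance.

7. Amplify across the site with primers outside the flanks, and sequence the tag and both junctions.

8. Freeze the confirmed clones. If they show an unexpected phenotype, complement with the untagged gene to check that a secondary mutation is not responsible.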